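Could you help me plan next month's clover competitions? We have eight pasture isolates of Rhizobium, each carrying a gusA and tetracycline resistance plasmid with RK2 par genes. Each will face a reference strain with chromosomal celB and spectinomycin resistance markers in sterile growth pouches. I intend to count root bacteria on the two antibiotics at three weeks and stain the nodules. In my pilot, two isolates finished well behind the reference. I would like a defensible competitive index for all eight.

Each tetracycline count is the isolate's population multiplied by r, the fraction still holding the plasmid. With separate markers, half retention therefore makes an equal competitor look twofold worse. Perhaps a quarter of wild isolates lose par-stabilised plasmids, though that estimate rests on little evidence, so check all eight.

1. Culture each alone for about 20 unselected generations. Spread on plain agar and patch 100 or more colonies onto tetracycline.
2. Add single-isolate pouches and measure retention likewise at three weeks. Use this r, because culture values may not transfer. Values near 100% need no correction.
3. Where loss appears, establish the identity of tetracycline-sensitive colonies from mixed pouches by strain-specific PCR. As a fallback, estimate the isolate's population as resistant count divided by r.
4. Divide the corrected final ratio of isolate to reference by the corrected starting ratio.
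5. Compare with nodule occupancy. Unstained nodules belong to the isolate only if celB staining is stable and no other rhizobia entered.

Repeat badly affected isolates with chromosomal tags validated against their parents. Your two laggards may still prove weak.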